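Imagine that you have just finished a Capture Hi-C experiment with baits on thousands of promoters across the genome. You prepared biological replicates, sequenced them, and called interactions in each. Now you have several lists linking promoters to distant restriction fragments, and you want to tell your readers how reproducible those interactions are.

Remember that each library catches few ligation products, so a loop's summit wanders between replicates. Demand identical fragments and you should expect under a tenth to agree with ChiCMaxima, or about half with GOTHiC, although agreeing more does not make loops better. Instead, measure how far each call lies from its nearest counterpart for that bait in another replicate. Pick a tolerance from those distances, typically 20 kb, and report both rates. You gain agreement but cannot pinpoint single enhancers. Labs' experiences differ, so overlay your own profiles to check.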